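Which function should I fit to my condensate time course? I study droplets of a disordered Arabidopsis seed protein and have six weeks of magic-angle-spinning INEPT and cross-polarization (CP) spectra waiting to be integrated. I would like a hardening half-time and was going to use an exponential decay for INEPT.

Fit the signals separately, and let INEPT go up. Solid can form within hours, yet INEPT may strengthen and sharpen for weeks, even after CP flattens, probably because the leftover liquid protein tumbles faster. Take your half-time from CP without assuming it starts at zero. To track mobile protein, divide INEPT area by exp(−tH/T2H − tC/T2C), using your total proton and carbon transfer delays and measured transverse relaxation times. Not every lab sees this behavior, so inspect your own linewidths and run supernatant gels for proteolysis or dissolution.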